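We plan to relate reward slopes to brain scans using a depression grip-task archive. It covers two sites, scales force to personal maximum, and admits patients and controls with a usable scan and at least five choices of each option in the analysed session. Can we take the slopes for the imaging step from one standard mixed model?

Unequal strength would worry most people, but the force scaling covers that. The pooled model raises another question, since unvarying members can dampen a group's response. Participants who always choose hard can be about three times as common among patients, inflating low-reward effort and hiding a high-reward deficit in the rest. Labs differ on this, so any sample needs checking.

For yours, the entry rule supplies the check. The distortion requires people who never choose easy, and everyone in your archive chose it at least five times. The count is zero in both groups, so fits with and without them would be identical.

Go ahead with one mixed logistic regression containing group, reward, their interaction, age, sex and site, plus participant intercepts and slopes. Carry those slopes into the imaging analysis, and describe the sample by its entry criteria.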